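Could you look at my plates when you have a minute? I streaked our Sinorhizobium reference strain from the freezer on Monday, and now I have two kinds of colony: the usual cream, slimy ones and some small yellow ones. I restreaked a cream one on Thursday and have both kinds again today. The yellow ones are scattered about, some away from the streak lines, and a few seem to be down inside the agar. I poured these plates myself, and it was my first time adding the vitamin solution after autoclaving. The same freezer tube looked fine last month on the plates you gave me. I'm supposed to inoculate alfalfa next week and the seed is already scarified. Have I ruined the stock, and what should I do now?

Your stock is very probably fine. Colonies away from the streak and inside the agar point to contamination before pouring, most likely from the vitamin solution or its addition.

Set that batch aside and incubate two unstreaked plates at 28°C for three days. Yellow colonies will confirm it. Spot some vitamin solution on a good plate too, then make it fresh, adding it through a sterile 0.22 µm filter to agar at about 50°C.

Today, streak from the freezer, without thawing the tube, onto plates from a trusted batch. If the colonies are uniform in three days, start a broth, which gives you inoculum two days later. If yellow ones return, use a backup tube.

The scarified seed will keep if dry, so hold off germinating it until the streak looks clean.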